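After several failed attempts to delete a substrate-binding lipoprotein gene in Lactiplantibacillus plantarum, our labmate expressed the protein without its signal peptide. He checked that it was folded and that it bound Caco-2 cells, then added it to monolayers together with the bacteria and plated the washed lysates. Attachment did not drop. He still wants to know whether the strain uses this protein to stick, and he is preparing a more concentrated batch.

A higher dose may take him further from the answer. His checks leave out whether the protein binds the bacteria themselves, which it may do even without a signal peptide. If so, it can link them to Caco-2 cells, hiding inhibition or even pushing adhesion up by an order of magnitude.

I recommend the following work instead.

1. Test the tagged protein on intact bacteria by flow cytometry, with antibody alone as the baseline.
2. If it binds, remove the N-terminal region and express the predicted substrate-binding domain. Accept the construct only when Caco-2 binding persists and bacterial binding is at baseline.
3. Incubate bacteria and monolayers for one hour with the truncated, original or an irrelevant protein, starting at 0.1–10 µg/ml.
4. Express bacteria per cell as a fraction of the irrelevant-protein control.

A fall with the truncated form beside a rise with the original points to an adhesin masked by bridging. If a saturating dose of the truncated form changes nothing, other adhesins may suffice on Caco-2, and he should try another line.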